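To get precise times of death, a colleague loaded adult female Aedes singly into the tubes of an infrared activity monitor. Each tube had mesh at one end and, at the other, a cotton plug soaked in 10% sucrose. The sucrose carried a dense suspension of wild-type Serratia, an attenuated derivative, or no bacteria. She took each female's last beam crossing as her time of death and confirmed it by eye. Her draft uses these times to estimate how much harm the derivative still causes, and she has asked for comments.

The run should be repeated with drinking water before that estimate is reported. In every exposed tube, the only liquid was thick with bacteria, so the monitor timed deaths from infection and water restriction together. The controls cannot correct for this, since their plain sucrose also served as clean water.

Nor can the error be assumed to cancel between strains. Water may give a few extra days to females on an aggressive strain, but well over a week to those on a weakened one. The order of the strains can be right while the derivative looks far more harmful than it would with water available. Evidence for these sizes is thin and comes from cups, so she should measure them in her tubes.

1. Fit tubes in all three treatments with a second wick holding sterile water, far enough from the sugar that liquid cannot pass between them.
2. Refresh the water daily, renew all sugar plugs on one schedule, and give exposed females no clean sugar.
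3. Keep matched tubes without water for every treatment, drawn from the same cohort and spread across monitors. If there are channels for only one condition, use water.
4. From spare tubes in both conditions, plate about six guts per group on selective agar at 24 to 48 hours. Look for at least four positives in exposed groups and none in controls. Count gut bacteria again later to detect clearance.
5. For each treatment, subtract median survival without water from median survival with it. Test the strain-by-water interaction in a survival model accounting for monitor and cohort, and present each condition separately.

Excess deaths that persist with water are unlikely to come from thirst alone. Longer life with similar gut loads suggests water stress, whereas longer life with lower loads may reflect reduced intake or clearance.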